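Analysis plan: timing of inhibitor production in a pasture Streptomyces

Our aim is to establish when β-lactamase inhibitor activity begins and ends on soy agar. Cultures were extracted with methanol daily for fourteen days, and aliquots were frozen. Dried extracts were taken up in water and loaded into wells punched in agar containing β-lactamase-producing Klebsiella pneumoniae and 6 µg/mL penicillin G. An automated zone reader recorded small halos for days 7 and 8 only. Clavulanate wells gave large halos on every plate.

The production window will be estimated from a repeat assay at three penicillin doses. Inhibitor should be scarcest at the start and end of production, and 6 µg/mL can miss such samples. The likely explanation is that residual enzyme keeps the lawn alive when penicillin is low. Precise imaging and large standard halos cannot reveal activity that never forms a zone.

Each day's extract will be loaded in equal volumes on plates at 0, 6 and 60 µg/mL. These require 0, 10 and 100 µL, respectively, of 60 mg/mL stock in 100 mL of agar. Plates will be accepted only if lawns are confluent and solvent wells are blank. Because 60 µg/mL is not an established optimum, we will substitute the highest evenly tolerated dose if growth thins.

The first and last days with penicillin-dependent halos will be reported separately for each dose, with the higher dose providing the main estimate. Days showing clearing without penicillin will be flagged for antibiotic activity. Boundary samples will be checked for inhibition of nitrocefin hydrolysis, and blank days will be described as "not detected" under the stated conditions.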